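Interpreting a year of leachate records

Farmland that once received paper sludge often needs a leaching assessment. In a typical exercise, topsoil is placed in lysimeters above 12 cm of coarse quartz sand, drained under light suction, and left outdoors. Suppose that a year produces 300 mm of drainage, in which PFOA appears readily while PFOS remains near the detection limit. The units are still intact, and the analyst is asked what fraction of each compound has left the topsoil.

PFOS gathers at air-water interfaces, and drained sand has enough of them to delay its passage by roughly 65 mm of drainage per centimetre. Low concentrations at the outlet therefore cannot establish that it stayed in the soil.

Estimate the delay as D = L(θ + KA), where L is bed thickness, θ is water content, K is the interfacial partition coefficient and A is interfacial area per volume. For well-drained coarse sand, try θ = 0.07 and A = 43 cm⁻¹. With K = 0.15 cm, PFOS needs about 780 mm, well over two years here. With K = 0.007 cm, PFOA needs about 45 mm. The bed alone could explain the contrast.

These values are provisional and may be several times too high or low, so measure the storage directly. Dismantle a unit, extract the sand without discarding its pore water, and add that mass to the cumulative leachate mass. Divide by the initial soil inventory to obtain the fraction released.

In later units, leave out the bed or hold D below about a tenth of anticipated drainage. Verify the base with PFOS and a conservative tracer under realistic unsaturated conditions.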